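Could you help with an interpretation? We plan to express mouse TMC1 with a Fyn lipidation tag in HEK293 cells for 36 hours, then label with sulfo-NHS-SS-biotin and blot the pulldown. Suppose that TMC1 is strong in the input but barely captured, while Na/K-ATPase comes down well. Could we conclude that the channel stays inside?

You would be inferring absence from a probe's failure to attach, and a covered target gives that result too. In oat grain sections, some layers containing the wall polysaccharide xylan barely stain with antibody until treated with alkali, probably because acetyl groups conceal it.

Your probe needs exposed lysines, and the ATPase says nothing about those on TMC1. Tagged mouse TMC1 reaches the surface yet labels poorly, unlike the human protein, probably because its lysines are out of reach. So no, you could be calling a delivered channel retained.

Measure its confocal overlap with EGFP-CAAX, using a C-terminal mCherry fusion and fixed thresholding rules, beside an ER-retained version. Then confirm by blotting isolated plasma membranes from both, normalising to Na/K-ATPase and probing for ER contamination.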